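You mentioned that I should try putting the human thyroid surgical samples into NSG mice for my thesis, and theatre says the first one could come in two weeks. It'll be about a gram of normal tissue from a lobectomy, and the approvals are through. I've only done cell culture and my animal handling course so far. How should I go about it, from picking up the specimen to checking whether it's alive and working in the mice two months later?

I'd graft small fresh fragments under the kidney capsule on the day of surgery, as its blood supply gives reliable take. Two weeks is too short to learn that alone, so book an experienced surgeon now and practise on cadavers. Otherwise, use subcutaneous flank pockets, which are easier but vascularise more slowly. Order six to eight NSG mice, about eight weeks old, today so they can acclimatise.

Have pathology release tissue well away from any nodule, and remind theatre that it must not go into formalin. Carry it on ice in sterile medium with antibiotics, aiming to graft within four hours. In a class II cabinet, treating it as potentially infectious, remove capsule and cauterised edges and cut 1 mm cubes, keeping them wet. Fix some as a baseline. A gram is far more than you need, so slow-freeze the surplus in 10% DMSO with serum as a backup.

Working aseptically under isoflurane, with warmth and your approved analgesia, expose one kidney through the flank. Nick the capsule, make a pocket with a blunt glass probe, and slide in three to five pieces. Keep the capsule moist, because it tears when dry. Close muscle and skin separately, include two shams, and check weights and wounds daily for a week.

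For this first run, leave the mouse thyroids intact, since mouse TSH stimulates human tissue. At eight weeks, collect serum and fix the kidney with its graft. Look for colloid-filled follicles on H&E, and stain for thyroglobulin, NKX2-1 and a human-specific marker such as Ku80. Human thyroglobulin in serum, absent in shams, supports a living, secreting graft, while T4 staining in colloid supports hormone synthesis.

Serum T4 won't help here, because mouse and human T4 are identical. To prove hormone replacement, graft a larger amount into a later thyroid-ablated cohort and look for T4 recovering and TSH falling against ungrafted controls.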